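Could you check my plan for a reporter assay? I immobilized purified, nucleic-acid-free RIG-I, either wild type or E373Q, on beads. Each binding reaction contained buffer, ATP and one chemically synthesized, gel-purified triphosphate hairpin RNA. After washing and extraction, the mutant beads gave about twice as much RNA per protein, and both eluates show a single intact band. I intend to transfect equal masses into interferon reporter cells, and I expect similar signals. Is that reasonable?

Yes, you should expect about the same activity per nanogram from both eluates.

E373Q causes trouble when it is recovered from infected cells. There, its failure to hydrolyze ATP apparently leaves it stuck on plentiful host RNA in place of viral RNA, and the extracted material barely stimulates a reporter. That requires competing RNA. Your reactions contain only one RNA species, so both proteins have recovered the same hairpin, and your ordinary comparison is appropriate.

1. Measure both eluates with the same RNA assay, using the input hairpin as the concentration standard. Make sure that extraction solvents and free ATP have been removed, particularly if you use absorbance.
2. Carry beads without RIG-I through the same binding, washing and extraction. This shows how much hairpin sticks to the support.
3. Titrate the input hairpin on your reporter cells and choose a few doses within the responsive range. Saturating doses could make unequal samples look alike.
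4. Transfect equal masses of each eluate at those doses, keeping the amount of transfection reagent constant. Include wells with reagent alone, and repeat with independent binding reactions.
5. Subtract the reagent-only signal and read each response against the input curve. Divide the equivalent input mass by the mass transfected to obtain relative activity. Both values should be close to one.
6. Multiply relative activity by RNA yield per protein if you also want total recovered activity. With twice the yield, the mutant should supply about twice the total.

If either eluate is noticeably weaker than the input, recheck its concentration and cleanup. Otherwise, report that the mutant retained more of the same stimulatory ligand under your binding and washing conditions.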